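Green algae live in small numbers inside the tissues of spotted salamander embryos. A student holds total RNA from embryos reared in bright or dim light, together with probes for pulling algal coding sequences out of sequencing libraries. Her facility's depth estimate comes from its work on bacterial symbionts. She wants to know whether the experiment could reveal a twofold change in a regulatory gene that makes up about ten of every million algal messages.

Work backward from the gene. Counting noise is roughly 1/√n, so 100 counts give 10% error, small beside a twofold change, although biological replicates remain necessary. At ten per million, this takes C = 10 million algal coding counts.

A read contributes only if it maps to the alga, with probability t, and is then assignable to a coding gene, with probability c. Thus N reads yield Ntc counts, and N = C/(tc), plus an allowance for duplicates.

Bacterial experience suggests c = 0.9. However, total RNA is mostly ribosomal, and eukaryotic capture can retain plenty of it as multimapping reads. Assume c = 0.2-0.3, choosing 0.2 for scarce algae. Her expected 100 counts then become about 22, doubling the noise.

Poly(A) selection removes most rRNA beforehand, giving c near 0.5 and potentially raising t. She should therefore select, build libraries, and then capture. For an illustrative t of 0.5, N drops from 100 million to 40 million.

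These values are provisional, and labs disagree. She should measure t, c and rRNA in her least colonized embryo, mapping to both partners with multimappers retained.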